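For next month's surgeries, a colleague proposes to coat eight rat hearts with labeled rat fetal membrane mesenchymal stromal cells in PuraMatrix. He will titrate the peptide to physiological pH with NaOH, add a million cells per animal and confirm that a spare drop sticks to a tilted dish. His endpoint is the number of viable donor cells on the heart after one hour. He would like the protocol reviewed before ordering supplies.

These cells tolerate acidic PuraMatrix better than PuraMatrix neutralized with NaOH. At 0.8–1.0% peptide and pH 4–5, they survive for an hour as well as in saline, whereas the titration he proposes increases death within ten minutes. That step would lower his endpoint from the outset.

Sonicating and centrifuging the neutral gel would spare the cells at ten minutes, but that preparation is almost gone from a beating heart within an hour. It still sticks to a tilted dish, so his bench check would falsely reassure him. Acidic gel should retain nearly all the cells at one hour.

He should order 2.5% stock, since 1% stock cannot give 0.8% after equal mixing. For each rat, he needs 26 µL of sonicated, still acidic stock plus 14 µL of 57% (w/v) sucrose. Once the heart is exposed, he should gently combine this with a million cells in 40 µL Hanks' balanced salt solution and spread it dropwise.

The protocol should go ahead with this 0.8% mixture and the titration deleted.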